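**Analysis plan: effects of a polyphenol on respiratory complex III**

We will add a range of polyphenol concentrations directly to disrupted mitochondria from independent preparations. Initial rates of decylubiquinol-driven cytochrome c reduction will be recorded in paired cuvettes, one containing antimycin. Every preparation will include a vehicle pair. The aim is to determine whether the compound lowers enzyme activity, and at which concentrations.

The test compound can exchange electrons and will share a cuvette with both substrates. Any side reaction may run at different speeds with complex III active and blocked, so paired subtraction alone could create apparent inhibition.

The primary figure will therefore display total rate (T), antimycin-insensitive rate (B) and S = T − B against concentration in common absolute units. Changes from vehicle will be computed within preparations and summarized with confidence intervals. Each loss will be partitioned as ΔS = ΔT − ΔB.

We will treat reduced T with stable B as support for inhibition, increased B with stable T as suspected interference, and reduced T with increased B as possibly both. We will not describe T as stable if its interval is wide.

An increase in B will trigger mitochondria-free tests with cytochrome c, quinol and their mixture, although these cannot exclude a bypass requiring mitochondrial material. Conclusions about catalysis will be checked by oxygen consumption. If B is constant and enzyme-free controls show no compound effect, S will be interpreted conventionally.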